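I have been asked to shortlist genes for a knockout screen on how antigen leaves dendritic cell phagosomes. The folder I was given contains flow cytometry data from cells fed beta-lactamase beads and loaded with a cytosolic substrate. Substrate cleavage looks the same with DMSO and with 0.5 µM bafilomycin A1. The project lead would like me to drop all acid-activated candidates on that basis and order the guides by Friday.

Nobody measured phagosomal pH, and they used only one drug. Even this dose can leave enough acidity to trigger escape, so I can say at most that strong acidification is unnecessary. Labs disagree here, so I need to check our cells.

I will follow pHrodo beads through the chase, comparing treated cells with their starting signal and with DMSO. I will also repeat the escape assay with ammonium chloride, maintaining the lowest dose that flattens that signal. A block would leave mild acidity plausible, though unproven. Meanwhile, the acid-activated candidates stay.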